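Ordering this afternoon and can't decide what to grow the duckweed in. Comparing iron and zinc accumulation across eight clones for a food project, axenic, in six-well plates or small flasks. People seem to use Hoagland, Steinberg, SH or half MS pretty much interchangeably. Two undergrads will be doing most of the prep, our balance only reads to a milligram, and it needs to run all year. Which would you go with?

I'd order premixed Schenk and Hildebrandt (SH) basal salts and use them at half strength, about 1.6 g/L. Duckweed generally grows well on it, and your students get one easy weighing. Buy the whole year's supply from one lot, because changes in iron and EDTA can shift both metals in the plants. Store it in small, tightly sealed portions with desiccant.

Adjust to pH 5.8, add 0.5% sucrose if you want faster growth and visible contamination, and keep the autoclave cycle fixed and the medium dark. Use 50 mL in acid-washed flasks, since wells evaporate and yield little tissue. Grow at 25 °C with 16-hour days, renew twice weekly, and acclimate clones for two weeks before measuring.

Hoagland without sugar is better if you need to mimic production conditions, and also comes premixed. Steinberg is mainly worthwhile for matching standard toxicity tests and usually means making stocks. Half MS works, but has much more ammonium and zinc. Premixed MS can also contain citrate, which can shift plant iron and zinc. Whether that matters in duckweed is uncertain, but ask for the full composition of whichever premix you choose and prefer one without it.

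Add zinc sulfate and FeNaEDTA to today's order if you plan enrichment trials, as half SH supplies only about 1.7 µM zinc and 27 µM iron. Include all eight clones in every run, with at least three flasks each, and wash harvested fronds briefly in 1 mM EDTA and then pure water to reduce surface metal.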